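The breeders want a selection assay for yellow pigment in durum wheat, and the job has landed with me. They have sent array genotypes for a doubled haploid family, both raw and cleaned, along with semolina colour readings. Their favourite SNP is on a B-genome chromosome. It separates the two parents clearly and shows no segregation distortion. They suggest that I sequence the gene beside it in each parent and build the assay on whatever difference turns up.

That presumes two B alleles exist, and I don't know that yet. Durum also has an A genome. If a parent lacks this B segment, the probe could be picking up the A homoeologue and producing just these tidy calls. The evidence for such behaviour is slim, but checking is cheap.

The raw file comes first, since cleaning would remove probes that had lost their target. I'll sort by position and look for adjacent no-calls confined to one parent and a consistent half of the family. The favourite SNP working among them wouldn't reassure me. If there is a block, I'll compare colour with and without it.

My first primers will fit both genomes and bracket A/B differences. In the parental Sanger traces, paired peaks at those sites will indicate both copies, while A alone will suggest B is absent.

If it is absent, I'll confirm with long-read depth, sequence the breakpoints and give the breeders a junction assay validated on known heterozygotes. If both copies are present and the neighbours behave, their plan stands.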